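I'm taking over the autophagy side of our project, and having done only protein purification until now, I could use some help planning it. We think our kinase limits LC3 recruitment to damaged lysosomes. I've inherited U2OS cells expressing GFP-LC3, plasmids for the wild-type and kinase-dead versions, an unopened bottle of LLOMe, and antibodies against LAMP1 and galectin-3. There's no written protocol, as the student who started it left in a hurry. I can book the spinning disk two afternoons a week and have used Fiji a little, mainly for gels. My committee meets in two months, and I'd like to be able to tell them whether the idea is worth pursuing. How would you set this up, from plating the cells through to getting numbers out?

I'd run a fixed-cell LLOMe time course comparing empty vector, wild-type and kinase-dead, with galectin-3 reporting damage and GFP-LC3 the response. Your idea predicts less lysosomal LC3 with wild-type kinase at the same level of damage.

Spend two weeks getting the assay working in untransfected cells, with a colleague showing you the culture basics. Plate about 50,000 cells per well on #1.5 coverslips in 24-well plates. Dissolve LLOMe at 0.5 M in DMSO and freeze single-use aliquots. The day after plating, try 0.25, 0.5 and 1 mM for 15, 30 and 60 minutes alongside vehicle. Choose a dose giving clear but submaximal puncta, since saturation could hide your effect.

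Fix in 4% paraformaldehyde for 15 minutes, then block and stain in 3% BSA with 0.1% saponin. Give primaries an hour, starting around 1:200, followed by red and far-red secondaries and DAPI. The primaries must come from different species, or you'll need separate coverslips.

For the comparison, plate half as many cells, transfect the next day and treat 24 hours later. Check the plasmids first, because you need a non-GFP tag to identify expressing cells. Detecting it takes a channel, so move galectin-3 to parallel coverslips. Run three independent experiments over the next month, collecting short stacks of about 50 cells per condition at 60x with identical settings. Fixed coverslips keep for a week in cold PBS, which should suit your bookings.

In Fiji, outline cells with similar kinase expression, subtract background, threshold LAMP1 to make a mask, and divide mean GFP inside it by that in the remaining cytoplasm. Count galectin-3 spots with Find Maxima. Analyse blind and treat each experiment as one replicate.

A consistent drop with wild-type but not kinase-dead, with galectin-3 unchanged, is worth pursuing. Order siRNAs now as your fallback, because endogenous kinase may already be sufficient, in which case overexpression will do little but knockdown should increase recruitment.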